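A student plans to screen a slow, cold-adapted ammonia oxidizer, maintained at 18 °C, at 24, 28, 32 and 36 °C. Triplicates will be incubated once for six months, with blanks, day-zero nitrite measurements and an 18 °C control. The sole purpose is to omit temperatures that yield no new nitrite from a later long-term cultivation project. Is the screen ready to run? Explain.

The screen observes only the first few generations after warming, and these can flatter an organism. Such an ammonia oxidizer may grow quickly at a temperature where later passages fade, probably through cumulative heat damage. A single batch can therefore overstate both its optimum and its upper limit.

That may well happen here, but the error runs in one direction: it makes an unsustainable temperature look usable. The student is deciding only which temperatures give no activity at all, and claims nothing about those that remain. Temporary growth cannot put a good temperature on the discard list.

The screen is ready, and needs no serial transfers. The student should confirm that the control grows, compare nitrite with the starting values and blanks, and drop the temperatures showing no increase.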